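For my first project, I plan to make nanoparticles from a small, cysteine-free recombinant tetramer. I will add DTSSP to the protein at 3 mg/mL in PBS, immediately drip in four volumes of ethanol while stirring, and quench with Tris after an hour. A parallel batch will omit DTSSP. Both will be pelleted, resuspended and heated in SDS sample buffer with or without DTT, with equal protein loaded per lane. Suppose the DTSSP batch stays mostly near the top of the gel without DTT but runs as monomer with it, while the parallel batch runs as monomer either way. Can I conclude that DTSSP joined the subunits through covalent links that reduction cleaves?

The main way this interpretation could go wrong is if ethanol produced aggregates that survived heating in SDS, since those can sit at the top of a gel without any covalent links. Your parallel batch addresses that. It sees the same ethanol, pelleting and heating, yet runs as monomer without DTT, so neither the native tetramer nor precipitation alone explains the large material.

Disulfides formed by the protein itself would also give a reducible smear, but your protein has no cysteines. That leaves the disulfide in the DTSSP spacer as the evident target for DTT. Even if some spacers exchanged disulfides with one another, the resulting bridges would still be covalent, reducible and derived from DTSSP.

A subtler possibility is that DTSSP merely modifies individual subunits and makes them stickier. Those aggregates would have to withstand hot SDS and then dissolve specifically when DTT cut the attached groups. That is conceivable, but far less plausible than an amine crosslinker bridging subunits that are already in contact. Hydrolysis of the reagent or poor solubility in ethanol could lower the yield, but would not create your pattern. Equal loading, together with the return of monomer from the same batch, also argues against selective protein loss.

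So yes, with that result you can conclude that DTSSP joined the subunits through covalent links that reduction cleaves. The risk of being misled on that claim is small, and you can go ahead with the controls you have planned.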